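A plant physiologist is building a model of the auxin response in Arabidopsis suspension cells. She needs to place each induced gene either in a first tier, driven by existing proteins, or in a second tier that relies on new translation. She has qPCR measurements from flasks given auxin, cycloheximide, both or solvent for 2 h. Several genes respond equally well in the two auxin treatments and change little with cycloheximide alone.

Most people would compare the two auxin treatments and put the matching genes in the first tier. To see why that falls short, consider how an RNA level arises.

With transcription rate r(t) and decay constant k, abundance m follows dm/dt = r(t) − km. A harvest therefore sums earlier transcription, discounted by decay. If a new protein assists induction, cycloheximide lowers r at first. But the drug can also provoke stress signaling and prevent repressor synthesis, keeping r high later. A deficit of about half can thus disappear by 2 h. Since the extra transcription may require auxin, the drug-only flask need not reveal it.

The deficit should be most visible before compensation builds up, which leads to this procedure.

1. Follow auxin alone at 0.5, 1, 2 and 4 h to identify each gene's first increase. Sample sooner if it is already high.
2. At that point and beyond, harvest solvent (U), auxin (S), cycloheximide (C) and combined (B) flasks. Start with 20 μM inhibitor 10 minutes before auxin, verify the block in these cells, and keep exposure equal in C and B.
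3. On a linear scale, normal induction is S − U and surviving induction is B − U. The fraction lost is therefore 1 − (B − U)/(S − U), meaningful only when induction is significant.
4. If the drug adds its own independent contribution, the fraction becomes 1 − (B − C)/(S − U). Calculate both and flag disagreements in class.
5. By convention, losses remaining under 20% from onset, including negative values, indicate the first, or immediate early, tier. Early losses of 20–80% indicate probable second tier, even after recovery. Losses over 80% without a drug-only effect indicate clear second tier.

This compensation mechanism is inferred from limited evidence in animal cells. To check it in plants, draw all four time curves and see whether B lags behind S before rejoining it.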